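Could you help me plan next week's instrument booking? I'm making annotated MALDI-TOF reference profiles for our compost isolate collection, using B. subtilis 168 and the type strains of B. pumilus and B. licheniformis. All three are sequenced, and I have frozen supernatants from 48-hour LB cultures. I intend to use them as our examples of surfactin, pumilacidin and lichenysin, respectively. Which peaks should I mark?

All three may lack the lipopeptide you chose them for, despite carrying the clusters. Strain 168 has defective Sfp, the activating enzyme. For the two type strains, the cause is unknown and the evidence limited, so test your own stocks.

1. Above all, add a confirmed producer of each compound, plus several compost isolates. Mark only what each strain demonstrably makes.

2. Regrow on LB, tryptic soy and glucose–glutamate media, sampling across 8–72 hours. Include tryptic soy agar at 12–30 hours for lichenicidin.

3. Wash cells with 50% acetonitrile containing 0.1% trifluoroacetic acid. Pumilacidins (m/z 1050–1150) mainly appear there, whereas your supernatants will more likely show the widespread bacillibactin (883.4).

4. Scan both fractions over 800–3500 in positive reflector mode with cyano-hydroxycinnamic acid. In washes, expect plantazolicin (1336.5) from B. pumilus and lichenicidins (3021 and 3250) from B. licheniformis. Verify with blanks, adducts and fragmentation.

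5. If a lipopeptide never appears, but its producer control works and protein fingerprinting confirms identity, enter it as undetected under the tested conditions.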